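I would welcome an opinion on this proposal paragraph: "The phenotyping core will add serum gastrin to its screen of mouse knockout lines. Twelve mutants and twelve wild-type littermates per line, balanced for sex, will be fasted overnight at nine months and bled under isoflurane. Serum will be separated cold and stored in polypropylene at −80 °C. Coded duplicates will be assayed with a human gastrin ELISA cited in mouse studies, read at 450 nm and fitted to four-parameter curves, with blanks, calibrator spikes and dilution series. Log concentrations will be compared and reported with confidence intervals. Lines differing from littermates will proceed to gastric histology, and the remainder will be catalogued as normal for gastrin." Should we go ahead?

Calling a line normal requires an assay that could have seen it change, so I would compare the expected signal with the working range. Fasted mouse gastrin is roughly a few tens of picomolar, or about 40 to 100 pg/mL. Human kits have lower limits ranging from a few to around a hundred pg/mL. Once serum is diluted, wild-type values could sit near the floor even with perfect recognition.

Recognition may well be incomplete. Mouse and human gastrin share their amidated C-terminal end but differ further upstream. An antibody against the shared end may work well, whereas a sandwich needing a human upstream epitope could miss most mouse peptide. At an illustrative 10% cross-reactivity, 60 pg/mL reads as 6, and serum background could supply most of the signal. Human calibrator spikes would still recover well, and dilution series help only if there is enough real signal to dilute. Citation in mouse work does not settle this.

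Other risks seem smaller. Cholecystokinin shares the C-terminus, but its fasting concentration is roughly a tenth as high or less. An adult mouse should supply enough serum for duplicates, cold handling limits degradation, and littermates share the fasting and anaesthesia.

The surviving risk is that gastrin-deficient lines would be catalogued as normal and never reach histology. I consider that plausible enough to check, although the kit may prove adequate. I would make the screen conditional on one validation run using fasted wild-type serum, gastrin-null serum, and null serum spiked with synthetic mouse gastrin across the fasting range. Proceed if wild-type values sit far enough above the null background to measure a halving, and otherwise choose an assay that passes this test.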